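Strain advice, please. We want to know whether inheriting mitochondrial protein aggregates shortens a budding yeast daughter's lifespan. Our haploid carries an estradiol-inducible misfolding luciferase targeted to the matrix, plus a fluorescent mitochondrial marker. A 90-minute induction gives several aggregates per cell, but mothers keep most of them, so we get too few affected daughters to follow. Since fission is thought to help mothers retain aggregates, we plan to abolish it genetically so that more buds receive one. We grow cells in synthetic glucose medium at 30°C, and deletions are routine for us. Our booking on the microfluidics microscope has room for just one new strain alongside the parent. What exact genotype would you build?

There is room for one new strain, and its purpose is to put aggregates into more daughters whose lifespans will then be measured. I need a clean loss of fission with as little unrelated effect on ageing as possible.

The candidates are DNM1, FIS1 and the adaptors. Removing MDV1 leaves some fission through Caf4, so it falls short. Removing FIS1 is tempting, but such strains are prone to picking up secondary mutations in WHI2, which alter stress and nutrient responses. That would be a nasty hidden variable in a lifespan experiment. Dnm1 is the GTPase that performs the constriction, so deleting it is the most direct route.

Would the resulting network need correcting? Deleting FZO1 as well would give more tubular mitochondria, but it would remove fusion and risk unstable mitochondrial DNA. To decide, I need to ask where the aggregates would sit if I left fusion running. With nothing dividing them, the tubules join into a compact net. Aggregates need not be spread evenly through it, so delivering mitochondria to a bud does not guarantee delivering an aggregate. I would have changed both fission and shape, and the two could pull in opposite directions.

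Reasoning takes me only as far as that risk. What tips the balance is a small amount of experimental data on these mutants, in which nets tend to concentrate matrix aggregates and leave mothers retaining them at least as well as normal. That would waste the only slot.

The double mutant stays tubular while still lacking fission. Its genome is usually maintained provided fission goes first, so the cells never pass through a fragmented state. Any general effect on ageing will be common to its affected and unaffected daughters, which are the groups I want to compare.

I would build dnm1Δ fzo1Δ in the existing reporter haploid, removing DNM1 before FZO1. I would verify growth on glycerol and count aggregate-bearing buds beside the parent after one 90-minute induction. I am fairly sure more daughters will be affected, although the size of the increase needs measuring.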